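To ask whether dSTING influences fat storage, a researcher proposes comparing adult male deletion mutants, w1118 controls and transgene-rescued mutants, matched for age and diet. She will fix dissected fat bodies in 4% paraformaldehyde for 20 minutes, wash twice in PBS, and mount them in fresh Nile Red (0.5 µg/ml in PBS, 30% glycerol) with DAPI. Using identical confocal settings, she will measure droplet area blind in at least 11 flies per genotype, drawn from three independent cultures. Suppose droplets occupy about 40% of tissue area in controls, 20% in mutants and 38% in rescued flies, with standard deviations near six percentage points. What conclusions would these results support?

I see a halving of droplet area in the mutants, a gap of 20 percentage points against a standard deviation of six. With 11 flies per group, the standard error of that difference is roughly 2.6 points, so it would survive considerable variation among cultures. The two-point gap between rescued flies and controls is well within noise.

Could the dye produce this? Nile Red also labels membranes, and its brightness can vary with penetration. But the measurement is area, and fat body droplets are large, round and bright against that background. Staining would have to hide half the droplet area specifically in mutants, then recover with the transgene. In such thin tissue, with fresh dye in the mountant, no detergent or solvent extraction and identical imaging, I find that implausible.

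I also wonder about genetic background, since fat storage varies among fly stocks. That could matter in a simple comparison with w1118, but the transgene restores about 90% of the deficit, making an unrelated variant an unlikely explanation.

I would conclude that dSTING is needed for normal lipid droplet storage in the fat body of adult males on this diet: deleting it roughly halves the fraction of tissue area occupied by droplets, and restoring it returns that fraction to near control levels. The results leave open whether it acts within the fat body itself, whether feeding, synthesis or breakdown changes, and how much whole-body triglyceride falls, but they support the proposed role in fat storage.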